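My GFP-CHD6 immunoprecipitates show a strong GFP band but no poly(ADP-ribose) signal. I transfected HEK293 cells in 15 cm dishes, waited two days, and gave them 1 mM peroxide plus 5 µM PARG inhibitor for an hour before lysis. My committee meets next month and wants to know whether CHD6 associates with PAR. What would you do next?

Most people would scale up or add more PARG inhibitor. However, overexpressed CHD6 strongly curbs PAR production after peroxide, and the inhibitor cannot protect chains that never formed.

Blot whole lysates for PAR against GFP-only cells, with and without peroxide. If induction has collapsed, put biotin-PAR on streptavidin-agarose, add extract from unstressed transfectants with PARP and PARG inhibitors, and probe the eluate for GFP. GFP-CHD4 should bind, while GFP alone and biotin-only beads should give nothing. Recovery of CHD6 then establishes association, though proving direct contact takes purified protein.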